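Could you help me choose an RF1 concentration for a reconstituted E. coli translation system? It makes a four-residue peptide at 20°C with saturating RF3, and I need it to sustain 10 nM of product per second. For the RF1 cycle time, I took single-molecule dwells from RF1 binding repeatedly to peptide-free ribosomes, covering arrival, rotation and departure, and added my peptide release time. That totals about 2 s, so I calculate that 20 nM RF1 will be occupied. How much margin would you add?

Your dwells come from peptide-free ribosomes, but each product in your reaction requires a fresh termination. A freshly terminating ribosome must undergo slow activation before rotating, which rebinding skips. Peptide release does not account for that delay, and saturating RF3 does not remove it. With such a short peptide at 20°C, budget about 30 s per cycle.

Occupied RF1 equals production rate times cycle time, so your target ties up roughly 300 nM active RF1. You need free RF1 on top of that, and enough ribosomes to cover the same wait.

Before settling the recipe, repeat the imaging with peptidyl-tRNA complexes and time only first bindings, through rotation to RF1 departure. Use six-minute movies at 10 frames per second and dyes lasting around 300 s. Then measure bulk turnover with excess termination complexes and saturating RF3. Active RF1 divided by the initial peptide release rate should roughly match the imaging result.

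If you can work at 30°C, activation falls below a second. These estimates rest on short peptides and one stop codon, so use your own construct for both checks.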